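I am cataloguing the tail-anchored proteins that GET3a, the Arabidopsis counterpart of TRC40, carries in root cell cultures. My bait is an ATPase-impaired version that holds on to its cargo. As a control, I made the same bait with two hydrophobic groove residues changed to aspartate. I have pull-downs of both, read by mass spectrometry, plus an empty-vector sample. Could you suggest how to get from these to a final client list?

Read the transmembrane segments before subtracting your control. Aspartates put a negative patch in the groove, which may change what fits. In human TRC40, they release ordinary clients but retain golgins with a central transmembrane histidine, so subtraction can delete real cargo.

1. Flag central histidines as likely to persist. Ignore backup targeting routes here, since they say little about how a protein binds.
2. Make a third trap with lysines at the same two positions.
3. Immunoprecipitate all three, with wild-type and empty-vector controls, from ultracentrifuged cytosol without detergent or crosslinker.
4. Divide client signal by bait signal, compare with the original trap, and confirm gains and losses by blotting.
5. Read loss with aspartates as support for ordinary groove binding. Retention with aspartates but loss with lysines suggests charge-sensitive groove binding. Retention with both suggests another mode, possibly chaperoning.

The charge explanation is a hypothesis drawn from a few human golgins and may not hold in plants. Replace the histidine in a retained candidate to check it.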